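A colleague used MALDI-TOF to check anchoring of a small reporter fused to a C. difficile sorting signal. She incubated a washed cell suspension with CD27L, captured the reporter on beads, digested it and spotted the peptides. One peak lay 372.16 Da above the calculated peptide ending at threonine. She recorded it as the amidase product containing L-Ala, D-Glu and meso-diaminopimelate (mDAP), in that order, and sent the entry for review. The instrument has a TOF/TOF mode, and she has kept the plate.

The digestion was performed on whole cells, which carry hydrolases of their own. Under those conditions CD27L, whose amidase activity is presumed, can release stems that begin at D-Glu. Her peak more probably contains D-Glu, then mDAP, then a terminal D-Ala. Both arrangements share one formula, and the ambiguity arises in the tube, so it affects MALDI as much as electrospray.

She should return to the plate and fragment that precursor. Removal of 129.04 Da with alanine retained, together with y ions raised by 243.12 Da, would place Glu at the stem's N terminus. Removal of 89.05 Da would place Ala at a C terminus. Her original order should give losses of 71.04 and 200.08 Da. Several ions must agree, and none should be explicable by reporter residues. An alanine-free peak at +301.13 Da in the survey spectrum would add support.

Until then, the entry should show the Glu-first order as provisional. Trimming has not been established broadly across substrates, so if TOF/TOF fragmentation is poor, the remaining digest deserves an LC-MS/MS run.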